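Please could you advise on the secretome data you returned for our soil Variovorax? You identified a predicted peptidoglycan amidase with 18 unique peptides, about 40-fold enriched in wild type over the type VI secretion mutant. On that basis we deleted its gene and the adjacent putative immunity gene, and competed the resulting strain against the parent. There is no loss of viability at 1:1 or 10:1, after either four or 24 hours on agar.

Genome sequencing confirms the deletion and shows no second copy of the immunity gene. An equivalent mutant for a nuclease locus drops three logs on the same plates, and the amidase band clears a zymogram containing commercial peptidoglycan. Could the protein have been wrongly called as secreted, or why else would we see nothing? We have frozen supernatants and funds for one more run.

The secretion call is probably right, and my best bet is that your Variovorax resists this amidase even without the immunity gene. A delivered, functional toxin can spare its producer's species yet kill another, so you need a second prey. Eighteen peptides with 40-fold enrichment is strong evidence, provided cytoplasmic and periplasmic markers are not similarly enriched, and your nuclease control shows that the delivery machinery works. I would save the remaining run for now.

The protection may be the wall itself, since its cross-linking or modifications may make it a poorer substrate than commercial peptidoglycan. Next, damage may be tolerated on your medium, so repeat the competition on salt-free agar with exponentially growing recipients. Less likely, an unrelated immunity protein protects the cells, or the enzyme is only weakly active. Zymograms can show clearing from binding alone, so include a catalytic mutant in further tests.

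First express the amidase with a periplasmic signal peptide in E. coli K-12 and in your deletion strain. Use a tightly controlled promoter, confirm expression by blot, and include immunity co-expression. Toxicity in E. coli alone points to Variovorax being protected. Toxicity in both suggests that the delivered dose is too low under your competition conditions. If neither suffers, try other species.

To test delivery into a susceptible species, delete the attacker's other antibacterial effectors, including the nuclease and any others in your existing secretome data, because their killing would mask the amidase. Keep their immunity genes and confirm that Hcp is still secreted. Compare this attacker with and without the amidase, against prey with and without its immunity gene. Without the amidase, it should kill no more than the secretion mutant.

Then digest purified sacculi from Variovorax and E. coli with active and inactive enzyme, follow with mutanolysin, and spend the run on muropeptide LC-MS. Cleavage of only the E. coli material would indicate a resistant wall. If both are cut but Variovorax survives expression, suspect repair or another protective protein, which a transposon screen for sensitised recipients could find. If neither is cut, check which species supplied your commercial peptidoglycan and retest that material in solution.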